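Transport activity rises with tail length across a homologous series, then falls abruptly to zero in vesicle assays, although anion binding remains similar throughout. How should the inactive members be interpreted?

Treat them as inactive under these delivery conditions, since they may still be capable transporters. An abrupt drop with unchanged binding usually means that the longer homologues aggregate or precipitate before reaching the bilayer. Slow movement within the membrane is also possible, but tends to give a gentler decline.

To distinguish these, mix each into the lipid before making vesicles, at around 1 mol%, alongside an active homologue, and start transport with an anion pulse.

- If activity returns, delivery was limiting, and more dilute additions or a cyclodextrin carrier may help.
- If it doesn't, confirm incorporation by HPLC of the purified vesicles. Compound that is present but inactive points to poor mobility, poor access to the interface or self-association in the membrane.

Until then, report them but exclude them from structure-activity fits.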